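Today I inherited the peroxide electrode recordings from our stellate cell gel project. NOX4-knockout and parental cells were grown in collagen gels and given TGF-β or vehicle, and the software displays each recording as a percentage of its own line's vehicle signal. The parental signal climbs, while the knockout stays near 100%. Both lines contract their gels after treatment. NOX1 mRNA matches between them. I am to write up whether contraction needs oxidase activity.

Most people would set the flat trace beside the contracted gel and answer no. But each line's vehicle is 100% by definition, however much peroxide it makes. A NOX4 knockout can lose the induced rise while running at a higher baseline, supplied by NOX1. Matching mRNA does not exclude this, because NOX1 activity depends on partners, and the shared subunit p22phox can increase.

My first job is therefore to recover the raw currents, subtract cell-free blanks and calibrate against H₂O₂ standards. I will compare all four groups at matched volume, timing and cell protein. Low and flat would mean depletion, whereas high and flat would suggest another source.

Next I will measure p22phox, NOXO1, NOXA1 and RAC1. Then I will give the knockout NOX1 siRNA or control siRNA, since a stable double knockout may be unobtainable. Both peroxide and induced contraction must fall before I credit NOX1.

Findings vary between labs, and p22phox's causal role is unproven, so I have to establish this in our own gels.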